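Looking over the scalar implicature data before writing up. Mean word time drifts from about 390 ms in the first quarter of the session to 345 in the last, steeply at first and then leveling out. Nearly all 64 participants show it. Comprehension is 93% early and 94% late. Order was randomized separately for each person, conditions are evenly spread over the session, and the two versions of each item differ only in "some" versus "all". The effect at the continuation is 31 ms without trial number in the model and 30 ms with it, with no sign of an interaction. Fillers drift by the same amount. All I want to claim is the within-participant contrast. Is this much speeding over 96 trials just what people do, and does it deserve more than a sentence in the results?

Yes, that's just what people do. A 45 ms speedup, about 12%, that starts steeply and levels off is the ordinary practice curve in self-paced reading. The fillers show it too and comprehension holds steady, so there's no sign that people stopped paying attention. With conditions spread evenly and the estimate barely moving, your within-participant contrast is fine.

A sentence or two will do, such as: "Mean word reading times decreased from about 390 ms in the first quarter of the session to 345 ms in the last, with a similar decrease for fillers and stable comprehension accuracy (93% and 94%). The effect at the continuation was similar with and without trial number as a covariate (30 and 31 ms), with no evidence of a condition by trial interaction." Add the interaction estimate and its confidence interval, keep whichever model you planned as the main one, and get on with the write-up.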